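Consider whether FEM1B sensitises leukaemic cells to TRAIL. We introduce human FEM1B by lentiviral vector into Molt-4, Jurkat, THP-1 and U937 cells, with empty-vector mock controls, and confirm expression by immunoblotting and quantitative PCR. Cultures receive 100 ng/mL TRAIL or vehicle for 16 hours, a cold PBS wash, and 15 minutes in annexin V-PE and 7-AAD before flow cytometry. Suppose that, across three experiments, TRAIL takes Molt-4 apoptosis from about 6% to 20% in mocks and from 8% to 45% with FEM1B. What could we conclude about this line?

We first ask whether introducing FEM1B simply kills cells, since that would raise apoptosis in the TRAIL-treated cultures without any change in sensitivity. The vehicle controls answer this. Mocks have also been through lentiviral transduction and sit at 6%, while FEM1B cultures sit at 8%. A background difference of two percentage points is far too small to explain the 25-point gap after TRAIL.

We can then compare what TRAIL adds to each baseline. In mocks it adds 14 points, and with FEM1B it adds 37, about 2.6 times as much. If FEM1B and TRAIL killed independently, TRAIL would take the same share of otherwise surviving cells in both cultures. That share is 14 out of 94 in mocks, or about 15%, which predicts roughly 22% total apoptosis with FEM1B. We observe 45%, about double that.

Both groups receive the same dose, incubation, wash and staining, and we have confirmed expression at the RNA and protein levels. We would report all four means with their variation across the three experiments, testing the interaction between construct and treatment because it directly measures the extra response to TRAIL.

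We conclude that FEM1B overexpression sensitises Molt-4 cells to TRAIL-induced apoptosis at 100 ng/mL over 16 hours, while causing little apoptosis on its own.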